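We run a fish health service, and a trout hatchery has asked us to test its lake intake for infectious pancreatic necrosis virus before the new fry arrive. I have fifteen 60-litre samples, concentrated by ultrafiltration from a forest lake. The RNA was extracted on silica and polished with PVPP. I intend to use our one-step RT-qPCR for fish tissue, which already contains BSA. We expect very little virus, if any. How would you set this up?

I would change the mix first, by adding T4 gene 32 protein to 25 ng/µL final while keeping non-acetylated BSA at 400 ng/µL. Your filters gathered the lake's humic matter along with any virus, and some can get through both purifications. BSA alone may leave that inhibition nearly untouched. The T4 protein is thought to help reverse transcription and can be worth several cycles, enough to decide whether a scarce target appears.

Treat this as a starting recipe, because it has had little testing, other groups report varying success, and a tolerant kit may gain less. On one plate, put equal amounts of your target RNA into the brownest extracts and into clean water. Try triplicates with no supplement, either protein, and the pair. Choose whichever fails least and lags water least, and use it for your standards as well.

Then run a spiked aliquot beside all fifteen samples. Where the lag tops about two cycles, clean further or dilute, remembering that tenfold dilution sacrifices about 3.3 cycles. Tell the hatchery that any negative still inhibited is inconclusive.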